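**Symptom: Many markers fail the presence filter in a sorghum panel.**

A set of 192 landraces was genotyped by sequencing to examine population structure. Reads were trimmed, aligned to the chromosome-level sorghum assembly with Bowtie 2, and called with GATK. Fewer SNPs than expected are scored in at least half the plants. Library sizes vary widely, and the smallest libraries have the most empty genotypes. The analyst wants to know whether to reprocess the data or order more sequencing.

**Diagnosis:** First establish how loci were matched between samples. When there is no genome and per-sample loci are merged by cstacks, most shared tags can vanish unannounced, particularly the deeply sequenced ones. That situation calls for pooling sample-labelled consensuses, reclustering them in ustacks with `-m 1`, filtering by presence, and collapsing tags at 98% identity or above so that alleles do not compete as references.

These reads, however, were aligned to an assembled genome. Coordinates define the loci, and no catalog merge took place in which tags could be lost. Building a tag reference would fix nothing. Gaps concentrated in small libraries point to the ordinary explanation, which is insufficient coverage.

**Action:** Continue with the reference-based workflow.

1. Tabulate read count, alignment rate and missing genotypes for each landrace. Confirm that missingness falls as aligned reads increase.
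2. Inspect the demultiplexing and trimming logs. Correct any barcode assignment errors or excessive trimming before paying for more data.
3. Examine samples with unusually low alignment rates for adapters or contamination.
4. Subsample several of the largest libraries, and plot the number of adequately covered loci against read count. Use the point where the curve flattens as a sequencing target.
5. Resequence the libraries that fall short, rebalancing the pool in their favour. Remake any that came from degraded or poorly digested DNA.
6. Align the new reads to the same assembly, combine them with each sample's earlier reads, and repeat joint calling. Where heterozygotes must be distinguished, require about eight reads per genotype.
7. Remove samples that remain very sparse, and then reapply the presence filter, since failed samples pull down every marker's call rate.

**Expected outcome:** The number of usable SNPs should increase as the weak libraries fill in. Some gaps will persist at any depth, because landraces differ in their restriction sites and some lack particular segments altogether.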